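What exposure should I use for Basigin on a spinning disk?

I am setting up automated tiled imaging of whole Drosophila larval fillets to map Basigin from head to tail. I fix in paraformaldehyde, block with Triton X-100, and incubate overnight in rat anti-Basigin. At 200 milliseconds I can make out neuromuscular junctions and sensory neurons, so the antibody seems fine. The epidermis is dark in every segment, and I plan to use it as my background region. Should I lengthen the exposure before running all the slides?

Put the primary antibody on the fillets while they are still alive, and fix afterward. Fixing first can leave epidermal Basigin undetectable even when neurons and junctions stain well. Those structures tell you nothing about whether your background region is really negative, and no camera setting will recover antibody that never bound.

You should also replace Triton with Tween-20, which this rat antibody is reported to require. That swap alone will not bring back the epidermis, so make new preparations this way.

1. Cover each freshly dissected fillet with anti-Basigin for 15 minutes at room temperature. Try 1:100 in saline, with no detergent, so the membranes stay intact.
2. Give it three 3-minute PBS rinses.
3. Move straight into 4% paraformaldehyde and shake gently for 18 minutes at room temperature.
4. Wash, permeabilize and block with Tween-20 buffers. You can begin at 0.3%, although that is not an established optimum.
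5. Counterstain if you wish, using anti-HRP for dendrites and anti-Coracle for septate junctions and sites of dendrite enclosure.
6. Add secondaries, wash and mount, all without Triton.

Before the automated run, image these beside fixed-first and no-primary fillets at the same exposure and laser power. Adjust the dilution by looking at the epidermis. You are looking for cell outlines and some stretches of dendrite, overlapping Coracle.

Antibodies can cluster proteins on living cells, so check your map against Basigin GFP protein traps, bearing in mind that tags can shift localization too. Loss of signal after epidermal knockdown would support specificity and help you tell which cell supplies the label along dendrites.

Your map will show only accessible surface protein. The evidence for this approach is qualitative and limited to one antibody, and the reason fixation interferes is unknown. If you later need only neurons or junctions, fixing first is adequate.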